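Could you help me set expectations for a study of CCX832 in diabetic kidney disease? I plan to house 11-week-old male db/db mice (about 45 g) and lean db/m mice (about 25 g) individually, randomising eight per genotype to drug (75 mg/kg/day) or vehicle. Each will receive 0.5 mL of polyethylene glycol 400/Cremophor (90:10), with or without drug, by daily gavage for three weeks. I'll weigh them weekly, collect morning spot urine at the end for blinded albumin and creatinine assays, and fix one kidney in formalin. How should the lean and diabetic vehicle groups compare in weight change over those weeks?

My starting point is that lean mice of this age should gain a gram or so in three weeks, while db/db mice usually gain somewhat more, although severely diabetic animals can plateau. That assumes a harmless vehicle, so I need to work out the dose. A fixed 0.5 mL is 20 mL/kg for a 25 g mouse and about 11 mL/kg for a 45 g mouse. Each gavage contains about 0.5 g of PEG 400, giving roughly 20 g/kg daily in the lean mice and 11 g/kg in the diabetic mice.

Is that enough to matter? PEG 400 is an osmotic laxative, and these doses are several times what I would choose for repeated, nearly undiluted administration. Half a millilitre holds over a millimole of PEG, enough to draw a few millilitres of water into the gut if it stayed there. Some will be absorbed, but a lean mouse drinks only about 4 to 5 mL a day. I would expect diarrhoea, dehydration and reduced feeding. The polyuric db/db mice are vulnerable too, but the lean mice receive 1.8 times the dose per kilogram and have much smaller reserves.

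I also wonder about the kidneys. Dehydration and renal clearance of absorbed PEG could alter filtration and tubular histology, while wasting could shift creatinine excretion. Giving everyone vehicle would not cancel these effects between genotypes, because exposure differs.

So I expect the lean vehicle group to lose weight, probably proportionally more than the diabetic group, which may plateau or also lose. Some animals could reach humane endpoints, and the difference could not be attributed to diabetes. I would dose by body weight at about 5 mL/kg, preferably in a mostly aqueous formulation with confirmed drug exposure. I would first pilot it in both genotypes alongside water-gavaged mice, checking weight, stools and hydration daily.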